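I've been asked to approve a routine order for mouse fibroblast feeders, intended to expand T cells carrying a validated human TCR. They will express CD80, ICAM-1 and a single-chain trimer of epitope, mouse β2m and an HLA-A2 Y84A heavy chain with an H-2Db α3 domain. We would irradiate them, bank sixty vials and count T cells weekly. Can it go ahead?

What catches my eye is the off-the-shelf layout around a part-human, part-mouse chain. A design's record belongs to the molecules it was proven in, and I can't assume recognition survives when pieces are exchanged.

With H-2Kb α3, trimers using mouse β2m plus Y84A or the disulfide trap can give no stimulation at all. The mechanism is unknown, so for Db I have only a suspicion. Still, we could bank useless feeders and blame poor expansion on the medium.

I'll add a version with human β2m, native Y84 and H74L, the best-supported choice for the Kb chimera. I'll take all three features, since nobody knows which counts. Both versions get a cytokine pilot against irrelevant-epitope controls, with pulsed cells to confirm that the T cells work. Banking waits until one trimer stimulates specifically.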